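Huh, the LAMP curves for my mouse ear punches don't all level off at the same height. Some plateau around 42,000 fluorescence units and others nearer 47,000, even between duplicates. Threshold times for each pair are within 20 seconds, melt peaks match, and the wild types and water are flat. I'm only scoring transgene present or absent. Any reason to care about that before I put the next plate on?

No, put the next plate on. A spread of 42,000 to 47,000 is only about 11%, which is ordinary for LAMP plateaus, even between duplicates. The final height reflects small differences in volume, well optics and how the reaction runs out, and says very little about starting template.

The things that matter for a present or absent call all look good: your duplicates come up together, the melts match and the negatives stay flat. Keep scoring on threshold time and melt peak with the same controls. Just don't read a taller plateau as a homozygote, since it doesn't measure copy number.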